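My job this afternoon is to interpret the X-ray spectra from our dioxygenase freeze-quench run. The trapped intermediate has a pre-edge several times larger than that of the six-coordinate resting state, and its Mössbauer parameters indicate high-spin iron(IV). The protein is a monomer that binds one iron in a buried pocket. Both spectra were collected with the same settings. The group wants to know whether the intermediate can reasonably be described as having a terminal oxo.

A large pre-edge means substantial 3d–4p mixing, and a short terminal Fe=O bond is the usual source at iron(IV). Is there a competing explanation I need to consider? In a diiron site there would be, because unequal oxo bridges can produce comparable intensity while the core stays closed. I would then need an Fe–Fe distance and a test of whether the two irons were equivalent.

This protein holds one buried iron, however. There is no second metal for an oxo to bridge to, so that alternative cannot arise, and the ordinary comparison is appropriate.

I'll normalize both spectra to the edge jump, subtract any resting-state contribution using the Mössbauer fractions, and fit the backgrounds and pre-edge peaks identically. Then I'll integrate the peaks and report the ratio with its fitting uncertainty. Provided the increase survives that processing, I'll write that the intense pre-edge and the iron(IV) Mössbauer signal together support a terminal oxo. I can finish this with the data already here.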